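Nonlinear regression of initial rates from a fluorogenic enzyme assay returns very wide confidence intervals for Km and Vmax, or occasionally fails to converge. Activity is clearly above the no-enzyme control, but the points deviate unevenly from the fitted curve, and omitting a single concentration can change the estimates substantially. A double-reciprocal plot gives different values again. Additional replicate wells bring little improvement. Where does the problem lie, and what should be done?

Most likely, your substrate concentrations don't bracket Km. If they all lie below it, the data define Vmax/Km but neither parameter separately, so the fit wanders and one point can steer it. Replicates cannot supply the missing curvature. Disregard the double-reciprocal estimates, since that plot magnifies error in the slowest rates.

Plot rate against substrate on linear axes and inspect the residuals and raw traces to separate the possibilities:

- If rates are still climbing steadily at the top, extend the range tenfold or more. If they are nearly flat throughout, extend it downwards.
- If rates flatten abruptly or fall, suspect inner filtering, detector saturation or poor solubility. Add a fixed amount of fluorescent product at each substrate concentration without enzyme, and use its signal to correct modest losses. Lower the gain if readings clip, and consider substrate inhibition only after these checks.
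- If traces bend within the fitting window, the slopes aren't initial rates. Use less enzyme and fit below 10% conversion.
- If replicates agree but particular concentrations sit off the curve, suspect dilution errors or staggered starts. Prepare independent dilution series and vary their plate positions.

For the next attempt, scout with threefold dilutions over three or four orders of magnitude. Then place ten to twelve concentrations geometrically from about 0.2 to 10 times the provisional Km. Keep solvent constant, subtract a no-enzyme slope at every concentration, and keep enzyme well below both Km and the lowest substrate concentration. Check that halving the enzyme halves the rate at both ends.

Fit the untransformed rates, weighting them if scatter grows with rate, and use profile-likelihood confidence intervals, which expose a missing upper bound. Three independent runs are worth more than extra wells. You should then be able to drop any concentration without moving the estimates much.

If solubility or optics put saturation out of reach, report Vmax/Km from the low-concentration slope and state that Km could not be determined within the usable range.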